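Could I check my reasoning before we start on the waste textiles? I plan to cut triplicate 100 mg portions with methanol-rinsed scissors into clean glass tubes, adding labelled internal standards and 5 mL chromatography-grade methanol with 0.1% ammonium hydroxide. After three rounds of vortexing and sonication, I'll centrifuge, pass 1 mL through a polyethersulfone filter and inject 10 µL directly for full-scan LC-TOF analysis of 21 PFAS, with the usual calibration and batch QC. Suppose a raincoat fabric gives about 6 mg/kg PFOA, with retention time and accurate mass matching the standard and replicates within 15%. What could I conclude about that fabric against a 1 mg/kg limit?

A result of 6 mg/kg corresponds to 600 ng of PFOA per portion, or 120 ng/mL in 5 mL of extract, while the limit corresponds to 20 ng/mL. Overturning the finding would therefore require a sixfold overestimate.

Background PFOA from solvents, filters or instrument tubing would have to contribute about 100 ng/mL. That is far above ordinary contamination and would be obvious in the batch blanks. Filter adsorption and matrix effects on ionisation are also unlikely explanations, because labelled PFOA added before extraction tracks both. Incomplete extraction from the fibres would only make the result too low.

Precursors in the waterproof finish could conceivably form PFOA during preparation. However, fluorotelomer coatings need oxidation to do so, which brief sonication in dilute ammoniacal methanol will not appreciably provide. Precursors fragmenting in the ion source would generally appear at different retention times.

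With batch QC passing, the sampled fabric contains about 6 mg/kg of extractable PFOA and clearly exceeds the 1 mg/kg limit, by a margin far beyond the 15% replicate spread.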